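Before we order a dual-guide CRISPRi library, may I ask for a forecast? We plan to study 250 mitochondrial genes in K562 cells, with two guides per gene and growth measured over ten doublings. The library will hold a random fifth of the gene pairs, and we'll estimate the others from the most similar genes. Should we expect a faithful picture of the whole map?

The step I'd examine is deciding what counts as "most similar" when each item has its own sparse set of observations. A comparison uses only their intersection, which shrinks much faster than either set. A few noisy values can then decide the match.

A fifth of a fifth of 250 leaves your genes about ten partners in common. I suspect you'd get a blurred map, in which subunits of one complex may fail to find each other and their interactions are underestimated.

In yeast, when no more than half the pairs are measured, testing a random reference panel against every gene can impute better, probably because it enlarges that intersection. Other groups' results are mixed, and human cells may behave differently. Before ordering, take a dense CRISPRi map and repeatedly conceal 80% under each design. That should give you both a forecast and a choice.

If the panel comes out ahead, order 24 random genes paired with every other gene, one another included. Those 5,700 pairs more than double the overlap. Fill the remaining 525 places with random nonpanel pairs, bar them from neighbor searches and features, and report how well they are predicted.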